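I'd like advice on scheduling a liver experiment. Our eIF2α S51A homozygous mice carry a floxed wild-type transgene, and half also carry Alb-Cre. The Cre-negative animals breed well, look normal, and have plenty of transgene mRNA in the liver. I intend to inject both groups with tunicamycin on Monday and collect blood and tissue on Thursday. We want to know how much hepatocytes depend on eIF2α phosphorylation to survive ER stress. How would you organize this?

Most people would start by treating the healthy Cre-negative mice as wild type. Yet these animals may be partial loss-of-function mutants, and they could be dead before Thursday. Abundant mRNA may supply little wild-type protein, which must compete with the S51A protein. Enough activity for development can be far too little for acute stress.

1. Change the control, which matters more than anything else here. Breed homozygous and heterozygous transgene carriers, each with and without Alb-Cre. Make Cre-negative heterozygous littermates your reference, and analyze rescued homozygotes as their own group.

2. Blot liver for total eIF2α and calculate R, the fold change over mice without the transgene. The wild-type share in homozygotes is roughly (R − 1)/R. An R of 1.5 would mean one third, below a heterozygote's nominal half. Never substitute the mRNA ratio. The estimate assumes that mutant protein abundance is unchanged, so also compare eIF2α phosphorylation and CHOP induction after stress.

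3. Pilot your dose in all four genotypes, with frequent checks and humane endpoints. Follow serum ALT and AST, TUNEL staining, and cleaved caspase-3. Cover all three days, since a partial rescue may merely postpone injury.

4. Collect before the most sensitive group declines. At 1 mg/kg, start with 24 hours or earlier. If you need Thursday's sample, pilot a lower dose.

5. Accept rescued homozygotes as controls only if their signaling, injury, and survival match those of heterozygotes under this challenge. Otherwise you would be comparing two impaired groups and understating what phosphorylation contributes.

The evidence for this failure is narrow, and a shortage of wild-type protein is its likely but unproven cause. No protective share is known. Your transgene may rescue fully, and the pilot will tell you whether it does.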